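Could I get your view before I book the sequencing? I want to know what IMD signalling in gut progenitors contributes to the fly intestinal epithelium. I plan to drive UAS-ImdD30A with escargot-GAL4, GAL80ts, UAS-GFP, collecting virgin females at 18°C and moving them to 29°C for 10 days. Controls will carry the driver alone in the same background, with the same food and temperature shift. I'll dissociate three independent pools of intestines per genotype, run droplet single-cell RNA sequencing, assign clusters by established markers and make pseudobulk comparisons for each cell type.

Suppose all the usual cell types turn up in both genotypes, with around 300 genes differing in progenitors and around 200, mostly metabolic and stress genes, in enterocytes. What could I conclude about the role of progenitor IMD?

Let's draw the lineage: stem cell, enteroblast, enterocyte. Escargot drives the inhibitor in the first two, but over ten days some of those cells become enterocytes. Could they carry enough ImdD30A to block IMD there too?

The driver switches off during differentiation, and we have no permanent lineage cassette keeping it on. Leftover protein is degraded and diluted as the cell grows severalfold. In unchallenged virgins, turnover is slow enough that newly formed enterocytes should be a small minority. For carryover to dominate our pseudobulk result, those few would need very large changes. We can check that the shift extends across mature enterocytes lacking GFP transcripts.

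We should also ask whether we captured different gut regions, since enterocyte metabolism varies along the midgut. That would require a consistent genotype bias across three identically handled pools, which is unlikely, and comparing within regional subclusters would reveal it.

So we can book the sequencing. That outcome would support progenitor IMD shaping transcription in progenitors, with downstream consequences for enterocyte metabolic and stress programmes. We couldn't yet say whether those arise through signalling between cells, altered differentiation or changed turnover. Nor would finding every cell type prove differentiation normal, because many mature cells predate induction.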